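Sequencing antisense RNA is a way to find out whether trypanosomes stop transcription properly. Yet libraries retaining all non-ribosomal RNA miss local increases that are clear in the polyadenylated fraction, probably because that fraction is outnumbered by RNA that stays constant. Any aggregate can look quiet while one ingredient changes sharply.

**Exercise.**

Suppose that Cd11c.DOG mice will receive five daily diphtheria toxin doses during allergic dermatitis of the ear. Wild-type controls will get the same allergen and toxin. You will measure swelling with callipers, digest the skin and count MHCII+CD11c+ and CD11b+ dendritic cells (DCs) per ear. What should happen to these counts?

**Solution.** Both counts are aggregates, so their behaviour depends on everything inside them. The gate resembles the inclusive library, and conventional DCs its responsive fraction. Unlike the background RNA, though, the other cells may not stay constant. During repeated CD11c-directed depletion in inflamed lung, CD64+ inflammatory DCs can expand enough to keep both counts from falling. Skin might do likewise, making a working treatment look useless, but this needs checking.

Base the verdict on resolved populations. Add XCR1, Mgl2, CD26 and CD64, distinguish macrophages and Langerhans cells using marker combinations, and draw boundaries on inflamed control ears. Plot absolute numbers of XCR1+ cDC1s, Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs beside the totals. If the first two decline while the third fills the gap, depletion has worked and the broad counts have masked it.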